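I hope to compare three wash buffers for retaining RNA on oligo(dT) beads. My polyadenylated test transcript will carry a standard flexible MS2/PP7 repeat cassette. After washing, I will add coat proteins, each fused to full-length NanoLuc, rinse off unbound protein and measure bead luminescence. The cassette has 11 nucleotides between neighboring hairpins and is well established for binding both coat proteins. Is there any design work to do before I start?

No further tag design is needed. An 11-nucleotide spacer would worry me in a rigid MS2/PP7 junction meant to assemble split NanoLuc, since that length abolishes signal in one such scaffold in lysate. Your coat proteins each carry the whole enzyme. Every bound fusion can emit light without meeting its neighbor, and your flexible cassette is already known to bind them. There is no reason to screen spacers.

Load equal amounts of RNA onto equal portions of beads, and wash replicate portions with each candidate buffer. Then move them all into the same binding buffer before adding the fusions, so that the test buffers do not alter labeling or enzyme activity. Rinse every portion identically and read at a fixed time after adding substrate.

Include beads without RNA, because intact NanoLuc glows even when it sticks nonspecifically. Subtract that background and use an RNA dilution series to stay within the proportional range.

Keep the cassette you have, and choose the buffer that retains the most RNA-dependent signal.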